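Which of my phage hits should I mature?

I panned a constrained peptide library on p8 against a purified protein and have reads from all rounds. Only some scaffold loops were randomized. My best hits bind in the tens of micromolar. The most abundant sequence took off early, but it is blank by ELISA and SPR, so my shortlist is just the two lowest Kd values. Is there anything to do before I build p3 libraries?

Best answer: Put that abundant sequence on your shortlist next to your tightest binder. Many peptide copies per phage, over repeated rounds, can enrich an interaction below both detection limits. Starting Kd also need not tell you how far a clone can improve.

It could still be a fast grower, and how often these rescues work is unknown, so check yours.

1. Find a phage concentration giving usable signal and compete with a confirmed peptide. A decrease points to a shared site. No decrease is inconclusive.

2. Make single NNK substitutions at every non-cysteine position, pool them and pan about twice. With frequencies F0 before and F1 after, score gains as (F1−F0)/(1−F0) and losses as (F1−F0)/F0. Look for preferences in loops you never varied.

3. Repeat without target, and discard the clone if recovery and preferences match.

Hold off on p3, where losing avidity could cost you the lineage. First randomize the untouched loops separately on p8, preserving the original binding loops. Then transfer roughly ten improved clones and build on those above twice ELISA background.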